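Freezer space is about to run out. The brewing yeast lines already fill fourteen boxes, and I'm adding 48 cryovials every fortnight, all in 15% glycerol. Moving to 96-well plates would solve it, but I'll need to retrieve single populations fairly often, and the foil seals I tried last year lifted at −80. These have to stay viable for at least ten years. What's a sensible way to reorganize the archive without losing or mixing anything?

I'd use 0.5 ml screw-cap tubes with 2D barcodes in 96-position racks, rated for −80. You get close to plate density and can pull one population without thawing its neighbors. Your additions would fill thirteen racks a year.

1. Start with new samples, freezing about 300 µl in your usual 15% glycerol. Mix just before dispensing, because brewing yeast settles quickly.
2. Scan each tube into a backed-up inventory with line, date and position. Tubes with readable side codes and a handheld scanner are enough.
3. Open one tube at a time on dry ice and scrape without thawing. Make working copies of popular populations.
4. Leave existing stocks in their vials, since thawing and refreezing costs viability and can shift population composition. Move rarely used boxes to another freezer.
5. Duplicate ancestors, endpoints and every fourth to sixth time point in a separate freezer or vapor-phase nitrogen, using suitably rated tubes.
6. Revive a few samples after the first month, then annually. Ten years is realistic at a steady −80.

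If the tubes cost too much, use polypropylene plates with freezer-rated heat seals for rarely needed time points and keep tubes for the rest. Before ordering, try a sample rack in your freezer, as you may need different metal holders to get the space saving.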